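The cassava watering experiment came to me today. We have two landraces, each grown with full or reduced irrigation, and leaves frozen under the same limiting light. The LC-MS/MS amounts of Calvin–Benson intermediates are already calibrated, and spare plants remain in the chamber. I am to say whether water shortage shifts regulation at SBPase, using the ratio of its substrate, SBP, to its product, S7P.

I must first measure what fraction of the SBP takes up ¹³C in each landrace under each watering regime. In cassava, roughly half may sit outside the cycle or be another compound altogether, doubling the apparent ratio despite perfect calibration. I cannot assume that this share stays constant during drought.

The spare plants will get humidified air containing ¹³CO₂ at ambient concentration, with light and temperature unchanged. I'll clamp unshaded leaves at intervals from ten seconds to an hour, take unfed controls, and correct every isotopologue distribution for natural abundance.

Weak labelling everywhere would send me to check gas delivery and photosynthesis, especially with stomata closing. Weakly labelled SBP beside strongly labelled S7P would indicate extraneous signal, since S7P is made from SBP.

In that case I'll multiply each amount by one minus its unlabelled fraction at the plateau, then recalculate SBP:S7P. Because this presumes complete turnover of the active pool and none elsewhere, both ratios go in the report. Any broader claim about drought must also hold with SBP omitted.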